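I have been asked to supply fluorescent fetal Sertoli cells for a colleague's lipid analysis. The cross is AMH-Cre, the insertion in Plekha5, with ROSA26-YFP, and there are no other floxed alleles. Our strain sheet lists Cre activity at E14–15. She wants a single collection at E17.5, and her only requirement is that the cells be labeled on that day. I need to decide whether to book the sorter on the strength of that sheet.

Her collection falls after the cited date, and nothing depends on when labeling began. Published dates mislead when read as onset: this driver can label essentially all Sertoli cells by E12.5, with a target protein disappearing about a day later, so dating onset requires sampling before E12.5. Here I need only "recombined by then," which the sheet supplies, and excision is permanent. I will book E17.5 without a time course. Since labs report mixed results with the line, I will check labeling in one testis and gate against Cre-negative littermates.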